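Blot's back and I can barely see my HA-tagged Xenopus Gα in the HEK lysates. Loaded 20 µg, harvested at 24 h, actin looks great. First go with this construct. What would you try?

I'd repeat the transfection and harvest at 48 h, alongside an HA construct known to work and a GFP well. Actin only vouches for loading and transfer, and a faint first attempt is common.

- If GFP is poor, use fresh plasmid prep and cells at about 70% confluence.
- If the HA control is also faint, try fresh antibody, overnight at 4 °C, and load 40 µg.
- If only your Gα is faint, check the Kozak sequence and tag frame, then blot the pellet. Lipidated Gα can be lost there, so try lysing directly in SDS buffer.

If it's still weak, try 30 °C after transfection or coexpress Gβγ or Ric-8 (B for Gαs, otherwise A) before paying for codon optimisation. For later functional work, an internal tag is safest.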